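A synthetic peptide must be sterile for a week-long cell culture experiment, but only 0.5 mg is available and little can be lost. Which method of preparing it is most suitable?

I'd filter a concentrated stock through a sterile, low-binding 0.22 µm PVDF centrifugal filter, which retains only a few microlitres. Spin the powder down, dissolve it in its original vial at 1 to 2 mg/mL in sterile water, and filter once fully dissolved. Rinse the vial and membrane with another 50 µL and pool. Freeze single-use aliquots in sterile low-binding tubes.

If the peptide is hydrophobic and likely to stick to the membrane, dissolve it directly in 25 to 50 µL of sterile DMSO in the hood and dilute at least 1,000-fold into medium. This loses almost nothing and is usually adequate for culture, though it doesn't guarantee sterility.

Avoid autoclaving and UV, which can damage peptides, and standard 25 mm syringe filters, which can retain much of your sample.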